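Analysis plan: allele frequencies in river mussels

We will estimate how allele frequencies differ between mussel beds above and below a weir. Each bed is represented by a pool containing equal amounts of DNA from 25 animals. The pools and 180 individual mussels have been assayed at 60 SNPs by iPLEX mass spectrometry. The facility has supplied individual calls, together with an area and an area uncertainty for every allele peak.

We will subtract each area's uncertainty before forming any proportion. This can remove much of the homozygote scatter caused by spurious small peaks, leaving heterozygotes almost unchanged. Adjusted A and B signals (x, y) summing below about 3 will count as missing, and other negatives will become zero. Using radians, p = atan2(y, x)/(π/2).

Pool frequencies will come from clamped linear interpolation through each SNP's three genotype means, representing 0, 0.5 and 1, because correcting heterozygotes alone wrongly assumes that homozygotes lie at the extremes. Since improved accuracy is unproven, we will inspect clusters and rare alleles before and after subtraction.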